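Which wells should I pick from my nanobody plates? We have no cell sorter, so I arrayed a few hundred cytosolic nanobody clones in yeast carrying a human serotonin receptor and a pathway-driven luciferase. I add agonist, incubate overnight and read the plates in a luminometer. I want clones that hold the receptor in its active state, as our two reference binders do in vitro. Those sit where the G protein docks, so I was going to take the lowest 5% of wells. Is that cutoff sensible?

Best answer: First run your references and an irrelevant nanobody through an agonist titration in this format. Compare background-subtracted binder-to-control ratios at zero and maximal agonist, and pick wells that behave like the references. They may be the brightest. In yeast, such binders can lift maximal output twofold to over tenfold with basal signal unchanged, apparently because they chaperone enough extra receptor to the surface to outweigh competition with G protein. Other pairs do inhibit, so the docking site cannot decide it. Evidence for enhancement comes from one receptor, so trust your own titration.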